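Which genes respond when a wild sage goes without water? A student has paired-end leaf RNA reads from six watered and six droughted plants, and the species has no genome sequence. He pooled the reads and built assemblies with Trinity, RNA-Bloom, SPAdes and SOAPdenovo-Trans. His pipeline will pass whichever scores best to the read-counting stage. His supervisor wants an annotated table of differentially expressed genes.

**Question 1. What must he settle before counting reads?**

He must settle what "best" means, because the choice of score largely decides which assembly defines his genes. RSEM-EVAL mostly tracks completeness. Even with its size penalty, it can rate an assembly highly when a third of the BUSCO genes are duplicated or many contigs are misassembled. TransRate tracks correctness and low duplication, yet can prefer an assembly with half as many full-length genes. The former tends to favor Trinity and RNA-Bloom, and the latter SPAdes. Both redundant copies and fragments can scatter one gene's reads across several rows of his table.

**Question 2. What should he measure?**

He should impose one minimum contig length, such as 200 bases, and compute both scores from identical reads. Labs differ on how much the rankings conflict, and sometimes they agree, so he must compare his own.

Next, he should record single-copy, duplicated, fragmented and missing BUSCOs separately, since a completeness threshold also lets redundancy through. Duplicated BUSCOs and TransRate's fraction of uncovered bases indicate redundancy. He should compare these across candidates, because true isoforms and paralogs add duplication. Complete BUSCOs and known proteins covered almost entirely by a single contig indicate contiguity.

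**Question 3. How does he reach a decision if the scores disagree?**

He should drop clearly fragmented or incomplete assemblies, then choose the least redundant among those of similar completeness. Isoform discovery would justify more redundancy, while costly false transcripts would justify weighting TransRate more.

If every sufficiently complete candidate is redundant, he should cluster or filter and measure again, confirming that duplication falls while complete genes remain. A worse RSEM-EVAL score alone does not condemn that cleanup. He should also examine contigs matching unrelated proteins for chimeras, then report both scores and his compromise. This selection rule is practical advice whose effect on expression accuracy is untested.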